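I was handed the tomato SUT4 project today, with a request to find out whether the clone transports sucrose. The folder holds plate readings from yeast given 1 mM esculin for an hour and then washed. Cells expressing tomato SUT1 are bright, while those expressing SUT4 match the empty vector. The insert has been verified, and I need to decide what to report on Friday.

I can't call it inactive yet. SUT4 proteins tend to have low affinity, so 1 mM can leave a working one at background while SUT1 shines. I'll repeat at 8 mM esculin and pH 5, giving the empty vector the same solution. If uptake appears, 20 mM sucrose should reduce it more than glucose or sorbitol does. These conditions come from limited work on potato SUT4, and other labs' results are mixed, so I'll also check 1, 2 and 4 mM. If everything stays flat, I'll try radiolabelled sucrose.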